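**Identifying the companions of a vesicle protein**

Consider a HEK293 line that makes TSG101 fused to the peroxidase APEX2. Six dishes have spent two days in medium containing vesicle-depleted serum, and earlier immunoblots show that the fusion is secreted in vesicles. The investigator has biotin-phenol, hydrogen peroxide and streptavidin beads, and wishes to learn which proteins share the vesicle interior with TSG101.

Isolation must precede labelling. Although both reagents cross membranes, adding them to the culture tends to tag the cells and leave secreted vesicles essentially unmarked, even after concentration. Dilution is a proposed but unproven explanation.

Harvest and clarify the medium first, concentrate it about tenfold, and collect the vesicles by polymer precipitation. Handle the undisturbed pellet as though it were a monolayer: apply 500 µM biotin-phenol for 30 minutes and 1 mM peroxide for one minute, then quench and lyse. Judge success against a pellet denied peroxide, because labelled cells cannot vouch for vesicles.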